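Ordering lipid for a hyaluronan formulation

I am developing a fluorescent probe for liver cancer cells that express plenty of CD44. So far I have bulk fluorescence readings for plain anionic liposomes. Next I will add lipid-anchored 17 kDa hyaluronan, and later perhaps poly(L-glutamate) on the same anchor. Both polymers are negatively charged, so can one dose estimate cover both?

No, because charge does not predict binding. Anchored hyaluronan can boost uptake in cells like yours. Crowded, end-anchored poly(L-glutamate) can act as a shield, leaving about a tenth of the plain liposomes' association, although layering it over a polycation can multiply association by ten. Evidence for those factors is limited to one ovarian cancer line.

Run every polymer and attachment format beside plain liposomes in your cells, below saturation. Calculate r = (coated − blank)/(plain − blank), using untreated cells as the blank and matching dose and brightness. Only then budget about 1/r times your current lipid.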